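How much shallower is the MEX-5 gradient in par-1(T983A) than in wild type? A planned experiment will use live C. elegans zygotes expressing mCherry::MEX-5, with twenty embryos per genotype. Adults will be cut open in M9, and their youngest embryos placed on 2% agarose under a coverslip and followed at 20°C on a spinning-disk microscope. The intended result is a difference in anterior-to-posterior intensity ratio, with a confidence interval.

Begin with the number each embryo supplies:

R = (anterior intensity − background) / (posterior intensity − background).

Subtracting the mutant's mean R from the wild type's estimates the effect of genotype under the conditions used. But a pad and coverslip compress the embryo, and compressed par-1(T983A) zygotes can give variable results. Write each mean as an undisturbed value plus a preparation term, e. Then:

Measured difference = undisturbed difference + e(wild type) − e(mutant).

Identical mounting does not guarantee equal terms, since the strains need not respond alike. With no known sign or size for the remainder, you cannot correct it by arithmetic, and more embryos would not remove a bias. The procedure follows from this.

1. Fix the measurement stage. The mutant gradient weakens during mitosis, so take every R at pronuclear meeting.

2. Separate the factors. A zygote mounted young is both compressed earlier and removed from the uterus earlier. For each genotype, mount some before pronuclear migration and some during it, on plain pads and with spacers thicker than the embryo.

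3. Compare the mean and spread of R across these eight groups. A shift or added scatter found only on pads implicates the mount. One shared by early embryos on both mounts implicates the early start.

4. If early embryos differ, first try letting polarization take place in the mother. Inspect each zygote in transmitted light as soon as it is covered. Keep it only if the maternal pronucleus is already moving toward the paternal one or has just met it. Seeing two pronuclei does not establish movement.

5. Discard younger and doubtful embryos of both strains before viewing mCherry. Waiting for them to mature would restore the very history you meant to exclude.

If the check shows no mounting effect, keep the original plan. If pads affect even late embryos, try spacers. If only early embryos differ, collect the twenty per genotype by steps 4 and 5.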